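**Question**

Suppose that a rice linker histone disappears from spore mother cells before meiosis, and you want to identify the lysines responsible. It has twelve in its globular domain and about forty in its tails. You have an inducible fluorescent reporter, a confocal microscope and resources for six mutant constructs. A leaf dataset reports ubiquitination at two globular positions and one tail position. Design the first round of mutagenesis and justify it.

**Model answer**

With many candidates and few constructs, it is tempting to alter a whole region at once and subdivide only those regions that respond. That strategy works only if an effective change stays effective whatever accompanies it. Within a folded structure this is not assured, since accumulated changes may make the protein unstable for a separate reason.

A twelve-site globular mutant could consequently disappear even with the decisive lysine removed, and the next round would be spent on forty irrelevant tail positions. One plant linker histone behaves this way, although the mechanism is unproven and rice may differ.

Because a block can be cleared normally when one of its substitutions alone would stabilize the protein, the design should keep globular changes few. The leaf data are a useful guide despite coming from another tissue. Spend three constructs on single lysine-to-arginine changes at the reported sites, a fourth on the globular pair, and a fifth on all three together. The sixth can be a tail block, which is probably safer in a disordered region.

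Measure each reporter against wild type before the clearance stage, because losing an already faint signal says little. Then count stage-matched cells that retain it in several independent lines. If only the trio persists, divide it to find which sites are needed.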